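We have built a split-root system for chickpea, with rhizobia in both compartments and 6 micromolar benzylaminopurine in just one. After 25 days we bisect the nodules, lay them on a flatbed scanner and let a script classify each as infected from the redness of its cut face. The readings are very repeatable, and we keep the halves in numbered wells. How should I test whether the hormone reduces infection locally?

Rescore the saved halves before running any test. On the treated side, mature pseudonodules can have pink centres, and even peripheral vasculature, while lacking rhizobia. A scanner records that redness faithfully, so your script could conceal a real reduction.

Take central sections regardless of the redness score and stain them with toluidine blue (0.05%, pH 4.4). Accept infection only where large central cells contain dark purple material, disregarding stained walls. Reject it when several sections contain only smaller cells with clear interiors. Then compare infected counts between compartments, paired by plant.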